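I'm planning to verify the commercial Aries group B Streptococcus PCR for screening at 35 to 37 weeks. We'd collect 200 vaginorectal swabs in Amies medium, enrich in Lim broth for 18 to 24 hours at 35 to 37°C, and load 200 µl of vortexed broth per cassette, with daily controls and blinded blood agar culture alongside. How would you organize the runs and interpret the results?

Lim broth enriches GBS, and the PCR then detects a GBS-specific sequence. Enterococci and other flora grow too, so could they give false positives? They would need closely matching primer sites, which is unlikely in a commercial assay designed for this very mixture.

I'd therefore run consecutive specimens in daily batches, testing each broth by both methods, requiring valid controls and repeating invalids once. Expect roughly 40 to 50 culture positives. Report positive and negative agreement with confidence intervals against preset limits. A few PCR-only positives will most likely be GBS that culture missed. Reculture discordant broths and report those findings separately. With valid controls, read a positive as GBS colonization.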